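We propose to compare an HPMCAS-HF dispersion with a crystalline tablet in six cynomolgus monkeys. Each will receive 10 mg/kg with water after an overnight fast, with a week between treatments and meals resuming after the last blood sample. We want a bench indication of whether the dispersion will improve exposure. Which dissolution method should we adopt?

Review: Any standard medium puts two different materials under one condition, and can favour the one it happens to suit. This misleads when actual use lies elsewhere. HF dispersions can look excellent in fed medium at pH 5.8, although a fed monkey's intestine reaches 5.0–5.5. There they release poorly and can crystallize, probably explaining lower, much later exposure.

Your animals, however, are fasted throughout. They won't have the meal that brings those acidic conditions and hours of gastric retention, and fasted exposure from such dispersions can be good. Use the ordinary fasted method: a gastric stage followed by FaSSIF, with both tablets in triplicate at 75 rpm, and compare dissolved drug with crystalline solubility.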